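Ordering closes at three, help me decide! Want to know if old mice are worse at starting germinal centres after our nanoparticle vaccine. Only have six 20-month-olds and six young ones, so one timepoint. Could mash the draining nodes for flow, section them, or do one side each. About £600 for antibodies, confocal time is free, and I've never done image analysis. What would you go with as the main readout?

Go with flow, using germinal centre B cells per draining node as the main readout. It's easier to quantify reliably with six mice per group. I'd harvest on day seven, although one timepoint can't separate a delayed response from a smaller one.

Order B220, CD95, GL7 and a viability dye, then CD4, CXCR5 and PD-1 for Tfh cells if the money stretches. Include counting beads and report frequencies too, because old nodes often contain fewer cells.

If you can immunise both sides, use one for flow, and fix and freeze the other for sectioning later, with no imaging antibodies needed today. Imaging would only be my first choice if your question were about germinal centre size or organisation. Practise the dissection beforehand, as old nodes hide in fat.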